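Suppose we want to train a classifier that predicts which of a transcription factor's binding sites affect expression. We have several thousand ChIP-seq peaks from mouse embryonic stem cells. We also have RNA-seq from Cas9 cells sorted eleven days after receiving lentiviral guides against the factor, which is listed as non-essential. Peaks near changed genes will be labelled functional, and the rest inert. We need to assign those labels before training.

Each measurement averages a null fraction f, changed r-fold, with unaffected cells, giving roughly 1 − f + fr. For r = 0.25, that is 0.70 at f = 0.4, but about 0.93 at f = 0.1. Competition can shrink f despite sorting and a non-essential score, while compensation pushes r towards 1. Either could erase a day 3–5 response by day 7, so unchanged genes on day 11 cannot justify inert labels. Take labels from a day-4 harvest instead (day 2 for essential factors). Evidence for fading is mixed, so verify it across days 2–7.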